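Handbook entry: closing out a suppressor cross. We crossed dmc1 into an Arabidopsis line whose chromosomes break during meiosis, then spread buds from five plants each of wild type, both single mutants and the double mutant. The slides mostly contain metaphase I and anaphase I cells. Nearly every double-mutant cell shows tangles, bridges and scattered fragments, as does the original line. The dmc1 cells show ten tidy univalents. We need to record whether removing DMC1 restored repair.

1. Check whether the double mutant looks intact in meiosis I. Whole-looking univalents can conceal breaks, probably because cohesion holds the pieces together, so apparent rescue needs confirmation at anaphase II. Here the fragments are already visible.
2. Score the existing slides. For each plant and stage, divide fragmented cells by cells scored, and compare with both single mutants.
3. Record that repair is not restored. Sister separation could expose further damage, but it could not undo the breakage you see, so this verdict needs no more spreads.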